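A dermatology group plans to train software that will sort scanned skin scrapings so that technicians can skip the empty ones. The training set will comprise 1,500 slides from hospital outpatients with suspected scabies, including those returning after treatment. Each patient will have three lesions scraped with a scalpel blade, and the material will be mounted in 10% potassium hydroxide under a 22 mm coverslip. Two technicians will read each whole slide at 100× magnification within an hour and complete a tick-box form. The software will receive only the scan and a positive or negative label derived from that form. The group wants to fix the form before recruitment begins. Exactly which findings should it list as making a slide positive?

My starting list is mites, eggs and faecal pellets, but I need to check it against a label that will decide whether anyone looks at the slide.

Treated patients may yield only dead mites, fragments or empty eggshells. Should I exclude these because they don't prove active infestation? The software will see neither treatment history nor movement, so that would give similar images opposite labels. Remnants deserve a technician's attention, and the clinician can judge what they mean.

Potassium hydroxide can degrade faecal pellets, so I wonder whether to drop them. But that only makes them scarcer, and those that survive still count. Debris can mimic them, so I would require characteristic clusters. Degradation does raise a risk that the technician sees something that has gone by the time of scanning.

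Could the readers simply miss things? Two people covering the whole slide at 100× is a sound reference for objects this size. A scraping that misses the mite is a diagnostic failure, but its slide is still correctly labelled empty.

That leaves whether "no scabies" really means "empty". These patients only have suspected scabies, and some may have tinea or candidiasis, which this very preparation reveals. A technician would notice hyphae today. With a scabies-only form, those slides would be taught as negative, and the software could match its labels perfectly while hiding a treatable diagnosis. Nothing in the plan rules that out.

I would therefore define positive as "needs human review", triggered by any of these separately ticked findings: a Sarcoptes mite at any stage, alive or dead; a recognisable mite fragment; an egg or empty eggshell; characteristic faecal pellets; fungal hyphae, pseudohyphae or budding yeasts; or another mite or parasite, including Demodex. Treatment history should not alter the label.

I am confident about the scabies findings and fairly confident that the others will occur often enough to matter, though perhaps too rarely for the software to learn them well. My two precautions are to scan immediately before reading, and to check sensitivity for the non-scabies findings separately before any slide is skipped.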